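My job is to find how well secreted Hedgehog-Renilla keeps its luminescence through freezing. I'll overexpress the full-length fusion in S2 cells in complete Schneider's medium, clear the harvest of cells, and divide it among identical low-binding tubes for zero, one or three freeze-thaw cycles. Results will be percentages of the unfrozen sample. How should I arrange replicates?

Loss of a greasy protein onto plastic is the familiar concern, but matched low-binding tubes should keep that small and even.

Then there's the unchecked food supply, which can depress performance and be read as a treatment effect. Worms on plates dosed heavily with ethanol-dissolved auxin can get less bacterial food, for unknown reasons, so hunger may masquerade as the treatment's action. My cells could well lack enough cholesterol to cleave all their Hedgehog, and so secrete less than supplemented cells would.

To mislead me, however, that shortfall must enter my comparison. My treatment starts after the cells are gone, and every tube shares one harvest. A lower yield shrinks numerator and denominator alike.

I'll use ordinary medium for three independent harvests, with triplicate tubes per treatment. I'll average the tubes, normalise within each harvest, and count harvests as the replicates.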